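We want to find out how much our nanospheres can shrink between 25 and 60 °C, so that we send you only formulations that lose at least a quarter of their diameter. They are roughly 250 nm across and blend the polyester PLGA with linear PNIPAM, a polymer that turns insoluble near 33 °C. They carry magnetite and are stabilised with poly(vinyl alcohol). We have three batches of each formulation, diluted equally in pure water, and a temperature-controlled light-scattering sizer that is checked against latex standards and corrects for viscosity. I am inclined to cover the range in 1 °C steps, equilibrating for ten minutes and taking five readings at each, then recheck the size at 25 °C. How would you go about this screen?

Going from 25 to 60 °C in single degrees means 36 stops, or six hours of equilibration per sample before counting the readings. Your final measurement would therefore come from particles that are hotter than at the start, but have also spent hours being slowly warmed in water. That history could matter for this blend.

Linear PNIPAM has no crosslinks to hold it in place. Below 33 °C it is soluble, so accessible chains can escape during the early steps, leaving less to drive contraction. Wet PLGA then softens, typically around 30 to 45 °C, giving the polymers hours to separate and rearrange. PNIPAM that has gathered into its own domains may pull less on the whole sphere, so a slow ramp could understate the shrinkage available on rapid heating. Your recheck at 25 °C might reveal a lasting change, but could not recover the response of fresh particles. The cutoff is demanding, too, since going from 250 to 188 nm means losing 58 percent of the volume.

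PLGA also hydrolyses faster when hot, although substantial mass loss generally takes longer than a few hours, so erosion worries me less. Water's viscosity nearly halves over this range, which would mimic dramatic shrinkage, but your instrument corrects for that. Collapsed PNIPAM is sticky and magnetite can encourage clumping, but poly(vinyl alcohol) and salt-free water work against this, and aggregates should show in the size distributions.

I would screen with a direct temperature jump, since your decision needs only the two endpoints. Measure a freshly diluted aliquot of each batch at 25 °C, move it into the holder preheated to 60 °C, take five readings once it has equilibrated, and recheck at 25 °C. Keep the time spent hot short and identical for every sample. I cannot be sure the slow ramp would distort your particles, but it carries a credible risk of rejecting good formulations while taking many times longer.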